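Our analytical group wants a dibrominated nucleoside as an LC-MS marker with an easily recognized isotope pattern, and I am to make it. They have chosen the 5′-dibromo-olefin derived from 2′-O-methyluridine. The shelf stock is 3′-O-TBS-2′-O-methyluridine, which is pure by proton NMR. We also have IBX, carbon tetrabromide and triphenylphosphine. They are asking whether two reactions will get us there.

I should tell them to allow for five. Direct oxidation and olefination suits thymidine, but on 2′-O-methyluridine it can yield mainly a polar substance that goes no further, conceivably through reaction between the base and the aldehyde. An N3 benzoyl is the safeguard. The evidence concerns TBDPS ethers, so my TBS compound probably shares the problem but needs its own pilot.

First I must dimethoxytritylate the free 5′-hydroxyl, or it would become a benzoate. Next comes benzoyl chloride, 1.5 equivalents, with 1.8 equivalents of diisopropylethylamine in pyridine for 3–4 hours at ambient temperature. After workup, the trityl comes off in dichloromethane containing 3% trichloroacetic acid and 3 equivalents of triethylsilane. TBS is more acid-sensitive, so I will follow this by TLC during the usual hour and wash promptly with bicarbonate.

Once NMR shows both benzoyl and silyl groups in place, I can oxidize with 2.5 equivalents of IBX and treat the crude aldehyde with 2 of CBr₄ premixed with 4 of PPh₃. I will provisionally budget on losing half over that pair of steps and look for a 1:2:1 cluster in the mass spectrum.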